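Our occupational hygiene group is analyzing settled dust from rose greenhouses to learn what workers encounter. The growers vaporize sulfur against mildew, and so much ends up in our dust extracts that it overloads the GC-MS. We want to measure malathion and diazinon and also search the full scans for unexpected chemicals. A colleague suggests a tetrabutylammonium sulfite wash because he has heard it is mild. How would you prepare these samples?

Start with granular copper. People often choose sulfite because fine copper powder can destroy your two insecticides, but that behavior should not be assumed for coarse grains. With those, a solvent spike should keep close to nine-tenths of each. Across a broad screen they are at least as gentle as sulfite, which tends to do worse on the hardest compounds to recover.

Specify 10–40 mesh and high purity when ordering. Activate the grains using concentrated hydrochloric acid, and remove it with three washes in ultrapure water, three in methanol and a final three in dichloromethane. Dose by the half teaspoon until added metal stays copper-colored. Chill overnight in a refrigerator, supplementing if the color changes again.

These expectations come from limited work in clean isooctane, so dust needs its own validation. Compare treated and untreated spiked extracts in triplicate, correcting for native residues and adding internal standard after cleanup. Make sure the sulfur peak at m/z 64 and 256 is eliminated. Process a blank as well, so that laboratory plasticizers are not reported as workplace exposures.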